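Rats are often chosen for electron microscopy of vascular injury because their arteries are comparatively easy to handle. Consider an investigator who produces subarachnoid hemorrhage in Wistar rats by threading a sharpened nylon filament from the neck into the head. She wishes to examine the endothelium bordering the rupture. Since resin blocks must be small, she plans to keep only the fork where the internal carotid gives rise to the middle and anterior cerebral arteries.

A specimen should be trimmed only after the lesion's position is known. An advancing filament tends to hold its course, and at each curve it must deflect by 180° minus the angle of the vessel. In C57Bl/6 mice, the internal carotid has a pronounced curve immediately inside the cranium, and perforation generally appears to happen in that proximal segment, short of the fork. The curve is a plausible but unproven explanation. Position also varies between individuals, and probably with strain or filament thickness. These observations are few and cannot establish the site in rats, so the investigator must determine it herself.

She begins with freshly euthanized Wistar rats and her own filament. In mice, the tip is advanced about 2 mm past resistance, a distance she may need to adapt. Resistance is a poor landmark, as it can arise early or be lacking. The filament stays in position to reveal the minute opening. She opens the skull laterally from the foramen magnum, removes its roof, and frees the brain from the base by softly pressing the cerebellum. She then follows the filament from the carotid canal, records its point of emergence, and cuts it before withdrawing the brain.

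For the experiment itself, the decisive step is to divide the artery, in plain sight, right against the canal's internal opening. The specimen extends from there past the fork, taking in a short length of middle cerebral artery and the proximal anterior cerebral artery. It can be split into ordered, oriented blocks for embedding.

Survey sections proceed from the proximal end until they show a gap with uninjured vessel before and after it. An absent gap, or one at the margin, calls for examination of the remnant in the skull base. If this is frequent, bone and artery may be decalcified together, although preservation of fine structure would need checking.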